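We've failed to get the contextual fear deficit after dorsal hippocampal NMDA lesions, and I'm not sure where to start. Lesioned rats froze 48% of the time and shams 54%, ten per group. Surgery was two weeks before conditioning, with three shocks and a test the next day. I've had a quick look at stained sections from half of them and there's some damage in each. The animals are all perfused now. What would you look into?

I would look first at the timing of the lesion, because this may be a real result. Dorsal hippocampal excitotoxic lesions made before conditioning often spare contextual fear, as other systems can support the learning, especially with several shocks. Lesions made shortly after conditioning produce a much more reliable deficit.

Next comes lesion extent, since some damage could still leave plenty of working hippocampus. Stain all the brains, measure spared dorsal CA1, CA3 and dentate gyrus blind against shams, and plot freezing against sparing. Normal freezing despite near-complete lesions favours compensation, whereas low freezing only in the best lesions points to the surgery. Treat that as exploratory, because ten per group could also miss a modest effect. Look at the confidence interval around your six-point difference.

If you have videos, rescore them blind, minute by minute, including the preshock baseline, since a session average can hide a difference. Sham freezing of 54% is healthy, so floor or ceiling effects are unlikely.

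For the next cohort, I would condition first, lesion one to two days later, and test after about ten days of recovery. Pilot extra injection sites beforehand if sparing was substantial. If your question requires lesions before training, use a single shock or the context pre-exposure procedure with an immediate shock, which depends more heavily on the hippocampus.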